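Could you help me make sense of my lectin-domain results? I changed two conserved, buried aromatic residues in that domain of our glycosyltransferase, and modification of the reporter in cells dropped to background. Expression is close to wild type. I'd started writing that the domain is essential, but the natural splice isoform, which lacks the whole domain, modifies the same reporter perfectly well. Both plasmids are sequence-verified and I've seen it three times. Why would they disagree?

Most likely, your substitutions misfold the lectin domain, and a misfolded domain can disable an enzyme that works happily without it. Buried aromatics hold the core together, and normal expression doesn't establish folding. The isoform shows that the domain is dispensable for this reporter under your conditions, so I'd drop "essential".

The possibilities, in order, are:

- The mutant is retained in the ER or aggregates, so it never meets the reporter. Assuming this is a Golgi enzyme, costain all three versions with GM130 and calnexin, and compare detergent solubility. Endo H sensitivity also helps if the wild type acquires resistant glycans.
- The damaged domain distorts or obstructs the catalytic domain. Correct localisation but no activity on a small acceptor in vitro would support this.
- The isoform has other sequence differences that compensate. Compare the splice junction and termini.

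Start with the staining, and make an exact domain deletion in your mutant plasmid. Cut at the edges of the predicted fold and keep the adjoining linker, since removing too much can also make a domain look essential. If removing the mutated domain restores activity, it was actively interfering. Growth at 30°C may also partly rescue a folding defect.

To test sugar recognition itself, substitute an exposed residue in the predicted binding pocket and confirm Golgi localisation. Include other substrates, since lectin domains can matter for only some, particularly those already partly glycosylated.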